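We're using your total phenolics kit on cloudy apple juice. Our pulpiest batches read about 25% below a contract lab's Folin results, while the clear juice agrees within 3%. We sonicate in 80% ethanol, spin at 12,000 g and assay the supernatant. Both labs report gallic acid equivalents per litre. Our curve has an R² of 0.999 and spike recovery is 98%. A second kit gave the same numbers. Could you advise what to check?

Most likely you are discarding phenolics with the pellet. Apple procyanidins bind tightly to pulp, even after sonication, and neither a good curve nor a soluble spike reveals that loss.

Skip the spin: resuspend the extract, run the full reaction on it cloudy so bound phenolics can react, then filter (0.22 μm nylon) just before reading. Treat standards and blanks identically, and check for haze with a filtered sample blank without Folin reagent. Compare with your usual method on pulpy and clear batches. Only the pulpy ones should rise, though the extra signal may not all be phenolic.

If a gap remains, re-extract a pulpy batch's pellet twice with ten volumes of 70% acetone containing 0.5% acetic acid, sonicating for 15 minutes each time. Assay with solvent-matched standards, diluting first because acetone attacks polystyrene. If this closes the gap, add those extractions routinely.

Also ask the contract lab how they prepare samples, since haze can inflate their reading. If you still disagree, run a split sample using one agreed preparation.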